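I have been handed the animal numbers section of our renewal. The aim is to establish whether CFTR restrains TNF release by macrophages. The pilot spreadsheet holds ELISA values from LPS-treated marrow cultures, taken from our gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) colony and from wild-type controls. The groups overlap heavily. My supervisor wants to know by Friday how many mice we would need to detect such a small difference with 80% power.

I should budget for a new pilot in donors without the rescue transgene, and calculate the final numbers from that. Macrophages from our present strain express human CFTR despite its intestinal promoter. If I enter their small difference into a power calculation, I will request a huge cohort to compare two groups that probably both have CFTR.

I will propose transgene-free nulls with wild-type littermates. If bowel obstruction makes that impractical, we can use LysM-Cre deletion with Cre-matched controls and measure deletion efficiency.

The first milestone must be showing that the differentiated cells are deficient. I need DNase-treated RNA, a mouse-specific assay over the disrupted region, and an assay for human CFTR. Wild-type macrophages and CFTR-expressing human epithelial cells will be the positive controls, and reactions without reverse transcriptase will reveal DNA carryover. I will also cost an antibody that recognizes both species.

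I cannot claim that the transgene caused our overlap, since functional rescue has not been demonstrated. The final calculation will use the new donor variance and the smallest effect we would care about.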